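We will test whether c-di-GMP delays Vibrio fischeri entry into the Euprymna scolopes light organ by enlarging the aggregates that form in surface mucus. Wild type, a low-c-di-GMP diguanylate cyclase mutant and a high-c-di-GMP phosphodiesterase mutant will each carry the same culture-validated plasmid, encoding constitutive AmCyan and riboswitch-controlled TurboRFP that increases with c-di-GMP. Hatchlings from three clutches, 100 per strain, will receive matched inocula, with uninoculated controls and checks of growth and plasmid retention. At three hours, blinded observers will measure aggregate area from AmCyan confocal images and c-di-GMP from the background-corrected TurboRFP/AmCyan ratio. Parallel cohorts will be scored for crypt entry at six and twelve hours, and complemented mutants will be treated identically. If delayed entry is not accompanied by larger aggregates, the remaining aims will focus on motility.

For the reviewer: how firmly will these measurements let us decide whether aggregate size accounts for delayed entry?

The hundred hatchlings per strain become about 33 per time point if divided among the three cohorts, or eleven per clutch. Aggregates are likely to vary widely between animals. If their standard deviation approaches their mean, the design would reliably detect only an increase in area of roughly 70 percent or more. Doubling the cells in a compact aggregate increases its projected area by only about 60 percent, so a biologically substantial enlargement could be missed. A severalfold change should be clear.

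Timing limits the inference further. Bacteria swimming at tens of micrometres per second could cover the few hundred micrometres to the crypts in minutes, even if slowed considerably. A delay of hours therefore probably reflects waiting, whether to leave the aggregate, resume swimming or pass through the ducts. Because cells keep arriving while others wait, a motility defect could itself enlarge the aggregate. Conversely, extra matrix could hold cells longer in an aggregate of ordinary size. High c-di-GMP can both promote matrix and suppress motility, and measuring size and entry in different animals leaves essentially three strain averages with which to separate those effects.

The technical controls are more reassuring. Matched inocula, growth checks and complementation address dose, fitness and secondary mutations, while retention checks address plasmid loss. But does any of them show that cells carrying the sensor aggregate normally? The plasmid is identical across strains, yet its burden is not, because TurboRFP production rises with c-di-GMP. The mutant expected to build the largest aggregates will make the most foreign protein. If that interferes with matrix or adhesion in mucus, its aggregates could shrink while growth in culture looks normal. Complementation would lower c-di-GMP and the burden together, so it would not expose the problem.

This is only a risk, but it could produce exactly the result that sends the remaining aims toward motility. I would therefore not let small AmCyan areas count against the hypothesis. The applicants should measure size and entry in separate squid given strains carrying only constitutive GFP, allocating most animals to these groups because power is limited. Sensor ratios should be interpreted only where a strain's aggregates look alike with both plasmids. A delay with clearly no enlargement in the GFP groups would then justify studying motility, while enlargement would establish an association.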